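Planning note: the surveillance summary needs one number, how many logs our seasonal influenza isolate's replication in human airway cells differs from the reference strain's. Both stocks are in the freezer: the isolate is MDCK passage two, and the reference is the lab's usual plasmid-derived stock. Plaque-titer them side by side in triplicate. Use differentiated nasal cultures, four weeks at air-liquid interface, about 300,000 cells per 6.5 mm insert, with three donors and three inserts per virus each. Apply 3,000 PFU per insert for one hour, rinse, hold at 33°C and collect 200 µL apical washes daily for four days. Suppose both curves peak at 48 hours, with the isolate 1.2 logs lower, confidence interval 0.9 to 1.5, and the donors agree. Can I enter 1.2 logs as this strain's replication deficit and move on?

Your interval is well clear of zero and the donors agree, so noise or one odd culture is unlikely to explain the gap. Both curves peak at 48 hours, which argues against a simple delay, although daily sampling is coarse. The temperature suits nasal cells and seasonal influenza, and titering side by side removes day-to-day assay drift. Two MDCK passages can select variants, but that is a short history, and I wouldn't hold the number back for that alone.

What equal PFU doesn't match is everything else in the inoculum. Your reference began from plasmids, while the isolate was expanded from a specimen at multiplicities you haven't stated. Influenza stocks can accumulate defective interfering particles quickly when passaged at high concentration, and a plaque count doesn't count them. Either stock could carry them, but there is no reason to assume equal loads.

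Would the low dose protect you? With 3,000 PFU on 300,000 cells, you have 0.01 PFU per cell, which ordinarily makes early coinfection rare. But particles typically outnumber PFU by tenfold or more, and by far more in a poor stock. Defective particles can also trigger interferon, to which nasal cultures respond well, and coinfection becomes common as virus spreads locally. That could lower a peak without visibly moving it. Agreement among donors can't exclude this, because all nine inserts for each virus received the same preparation. Your interval contains no variation between stocks at all.

So I'm confident that these two stocks differ by about 1.2 logs, but only moderately confident that the strains do. Stock quality is an untested risk, and it matters because a surveillance reader will take the number as a property of the virus.

Hold the entry for now. Compare the two frozen stocks for genome copies per PFU, and check their polymerase segments for internal deletions by RT-PCR. If they look alike, enter 1.2 logs with its interval as the difference in peak titer. If they differ markedly, regrow both from highly diluted inocula and let the repeated comparison supply the number.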